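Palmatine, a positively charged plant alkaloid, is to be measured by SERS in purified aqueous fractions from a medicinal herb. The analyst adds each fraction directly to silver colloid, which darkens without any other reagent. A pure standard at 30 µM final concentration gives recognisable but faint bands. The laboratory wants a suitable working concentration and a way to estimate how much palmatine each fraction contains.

Map the concentration response before making anything more concentrated. An analyte that aggregates the colloid controls the enhancement, so adding more can reduce the signal. Berberine on hydroxylamine-reduced silver is strongest around 1 µM, several times weaker from 10 to 100 µM and invisible at 0.1 µM. Palmatine need not share that optimum, and must be checked directly.

Prepare standards at 0.1, 1, 10 and 100 µM final in fresh colloid. Compare the area of one resolved band at equal mixture ages, then add concentrations around the best. Confirm that several normalised bands follow the same curve, which argues against molecular reorientation.

Take extinction spectra too, seeking the strongest long-wavelength aggregate band, which lies near 700 nm in the berberine system. Darkening alone does not exclude overdosing, and calculated monolayer coverage is too imprecise to substitute for the scan.

Measure every fraction both as supplied and diluted, since one intensity may fit either side of a peak. A stronger signal after dilution indicates the high side. Residual salts or plant constituents may alter the curve.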